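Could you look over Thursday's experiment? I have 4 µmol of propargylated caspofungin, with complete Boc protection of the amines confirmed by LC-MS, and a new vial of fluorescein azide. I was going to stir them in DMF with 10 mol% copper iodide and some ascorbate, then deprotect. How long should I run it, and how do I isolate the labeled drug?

Include 2,2′-bipyridine from the beginning. Fully protected caspofungin can still give no product with copper and ascorbate alone, probably because its hydroxyls and amides tie up the catalyst.

Dissolve your alkyne and 8 µmol of azide in 0.5 mL of DMF under argon. Premix 0.8 µmol each of copper(I) iodide and bipyridine, and add them with 1.6 µmol of sodium ascorbate. These loadings are a starting guess. Support for the fix is thin and other labs' results vary, so first try small aliquots with and without bipyridine.

Take an LC-MS sample after two hours at room temperature, and heat to 60°C if the reaction lags. You want declining alkyne and a fluorescein-absorbing peak with singly and doubly charged ions matching the combined reactant masses. If it stalls, try more copper-ligand complex, THPTA or TBTA.

Once product is confirmed, use C18 with 10–90% aqueous acetonitrile containing 0.1% TFA. Deprotect in concentrated hydrochloric acid and isopropanol (1:3) for two hours at room temperature, and repurify.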